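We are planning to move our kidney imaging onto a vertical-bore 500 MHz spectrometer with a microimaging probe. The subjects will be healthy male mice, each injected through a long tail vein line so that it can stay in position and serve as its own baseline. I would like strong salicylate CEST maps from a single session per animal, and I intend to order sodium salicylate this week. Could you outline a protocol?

Order aspirin DL-lysine for the injections, along with a little sodium salicylate for a setup phantom. Your 500 MHz magnet runs at 11.7 T, where healthy male mouse kidneys show roughly three times the contrast with aspirin DL-lysine that they show with equimolar sodium salicylate, at the dose given here. Buying the molecule that actually produces the signal sounds sensible, since aspirin contributes nothing before deacetylation. Even so, the aspirin formulation enhances more quickly and peaks no later. Weaker albumin binding or an effect of lysine could be the reason, but your choice does not depend on which is right.

1. Use the salicylate phantom to check that the probe delivers 6 µT for 3 seconds and detects the peak near 9.6 ppm. Fresh aspirin is unsuitable for this job.

2. Secure the mouse, keep it warm, and shim over the kidneys. Include muscle in the slice as a control.

3. Collect an unsaturated reference, S0, followed by pre-injection images at +9.6 and −9.6 ppm with the saturation settings above.

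4. Give 100 µL of 300 mM aspirin DL-lysine, allowing for the long line's dead volume so that the whole dose arrives. This amounts to about 240 mg/kg of aspirin. Tolerance of so high a dose remains to be determined, so follow breathing closely and look for signs of toxicity afterward.

5. Continue alternating the offsets until you have about 70 minutes of data.

6. Form [S(−9.6) − S(+9.6)]/S0, subtract the animal's pre-injection average, and smooth across about 20 images. You may lose sight of brief arrival delays in doing so.

7. Check that renal contrast stands well above baseline and crests at 30–40 minutes, while muscle is unchanged.

When those checks pass, make your maps from that peak window and keep aspirin DL-lysine as the kidney agent on this instrument.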